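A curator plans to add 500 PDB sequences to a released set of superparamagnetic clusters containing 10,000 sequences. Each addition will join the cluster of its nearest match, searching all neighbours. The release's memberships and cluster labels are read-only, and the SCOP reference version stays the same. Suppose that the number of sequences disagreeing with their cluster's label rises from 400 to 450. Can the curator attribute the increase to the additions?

Yes, and this follows from how errors are counted. A sequence is wrong when its cluster's label differs from its reference label. Summing over sequences gives

change in errors = change among retained sequences + errors among additions − errors among sequences lost.

The first term matters when everything is reclustered. In superparamagnetic clustering of PDB, it supplies most of the increase between K=20 and all neighbours, so blaming newcomers would be a mistake in that setting.

In the curator's update, each original sequence keeps its cluster, each cluster keeps its label, and the reference is unchanged. No original sequence can switch between right and wrong, so the first term is zero. None is removed, so the last term is also zero. Hence

errors among additions = 450 − 400 = 50.

The additions have an error rate of 50/500, or 10%, while the original sequences remain at 400/10,000, or 4%. The curator should attribute all 50 extra errors to the additions and direct the review at them.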